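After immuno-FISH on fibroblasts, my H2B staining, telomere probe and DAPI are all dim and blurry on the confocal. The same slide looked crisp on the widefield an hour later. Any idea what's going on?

The problem is almost certainly in the confocal's optics or setup. All three channels suffered and the slide looked crisp afterwards, so your staining is fine. I'd check these in order.

1. The objective may be dirty or have the wrong immersion medium, a bubble or mixed oils. Clean the lens and coverslip with lens tissue and approved cleaner, then apply a fresh drop of the correct medium.
2. A correction collar may be set wrongly. Start at 0.17 mm for a #1.5 coverslip and adjust for the brightest telomere spots.
3. The slide may have been tilted or upside down, which is easy when switching between upright and inverted stands. Seat it flat with the coverslip facing the objective.
4. The scan settings or pinhole alignment may be off. Use a 1.4 NA oil objective, 1 Airy unit and roughly 80 nm pixels, and remove any DIC prism.

To tell these apart quickly, look at DAPI through the confocal's eyepieces. Blur there points to the first three, while a crisp view points to the scanning side. If beads or a reference slide also scan badly after cleaning, ask the facility manager to check the alignment.

Meanwhile, keep the slide dark at 4°C. Fibroblasts are flat enough that widefield stacks at 0.2 µm steps with deconvolution may give you everything you need.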